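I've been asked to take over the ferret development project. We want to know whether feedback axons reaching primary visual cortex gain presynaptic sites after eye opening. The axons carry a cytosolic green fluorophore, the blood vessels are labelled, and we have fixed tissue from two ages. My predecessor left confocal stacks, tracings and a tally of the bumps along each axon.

A quick tally could make a change in axon shape look like synapse formation. Bumps may be hollow or hold only mitochondria, synapses may sit between them, and both errors could shift with age. I can't rely on a size filter. Findings in mice differ between labs, with pathway and method still confounded, so I must check ferrets directly at each age.

1. I'll calculate raw varicosity density from bump count N and axon length L.
2. After imaging axons and vessels by confocal, I'll obtain volume electron microscopy (EM) of the same tissue, at least 40–50 µm in every dimension.
3. I'll align the volumes with an affine fit to vessel branch points.
4. At a labelled axon's predicted position, I'll trace all EM axons crossing a 5 µm box, dropping any that stray over 5 µm from its path. One should usually remain after about 40 µm, though parallel bundles will probably take longer.
5. I'll confirm its identity against independently marked bumps, then use those as landmarks for its neighbours.
6. I'll compare the inherited tracings with EM, since tracing errors can be common even with only around 1% labelling.
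7. I'll score every optically marked bump on the matched axons for synaptic specializations, giving the synaptic fraction p. Searching the intervening shafts as well gives s, the fraction of all presynaptic sites caught optically.
8. For each age, I'll compute p × N / (s × L), carrying the uncertainty in both fractions and resampling animals for sampling error.

Step 7 matters most, because a difference in p/s between ages could create or conceal the whole effect. If we can't get EM, I'll report N / L with a labelled sensitivity range, state the p and s I assumed, and let them differ by age. I won't presume that false counts and missed sites balance.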